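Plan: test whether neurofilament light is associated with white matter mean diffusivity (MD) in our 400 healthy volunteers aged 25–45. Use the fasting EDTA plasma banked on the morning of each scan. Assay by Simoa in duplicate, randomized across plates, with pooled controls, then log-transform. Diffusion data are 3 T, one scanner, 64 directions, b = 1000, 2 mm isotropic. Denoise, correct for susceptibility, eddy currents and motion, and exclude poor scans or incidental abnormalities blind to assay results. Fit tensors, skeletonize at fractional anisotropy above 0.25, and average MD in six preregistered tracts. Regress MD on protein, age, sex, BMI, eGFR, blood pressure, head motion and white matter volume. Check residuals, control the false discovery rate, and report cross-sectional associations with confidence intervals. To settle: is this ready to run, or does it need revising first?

In healthy adults aged 25 to 45, plasma neurofilament light is low and white matter diffusivity varies little, so the first question is whether both can be measured well enough. Typical concentrations are roughly several picograms per milliliter, comfortably within the range of Simoa. EDTA plasma is suitable, the protein tolerates frozen storage well, and duplicates, randomized plates and pooled controls address assay drift. The narrow biological range may weaken any association, but 400 participants should allow detection of a correlation of roughly 0.15 to 0.2, and confidence intervals will show what remains plausible.

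Confounding could arise because plasma concentrations depend on age, renal clearance and blood volume as well as axonal release. Age, eGFR and BMI cover these reasonably well, while sex and blood pressure cover other likely shared influences. Drawing blood on the morning of the scan removes concern about mismatched timing. An unreported recent head injury might produce an extreme value, but log transformation and residual checks should limit or reveal its influence.

On the imaging side, contamination by cerebrospinal fluid could raise MD and make differences in anatomy resemble differences in microstructure. Skeletonizing above a fractional anisotropy of 0.25 concentrates measurement in tract centers, and these participants should have little atrophy. Adjustment for white matter volume adds further protection. Crossing fibers complicate anisotropy much more than MD, and 64 directions at b = 1000 are well suited to tensor fitting. Motion is corrected, screened and modeled, while using one scanner avoids site effects.

Finally, neither measure identifies a particular pathology, and plasma neurofilament partly comes from peripheral nerves. That would weaken a claim about axonal damage or causation, but the plan reports only cross-sectional associations in preregistered tracts.

None of these concerns leaves a substantial risk of a misleading answer. With fairly high confidence, the study is ready to run as planned, and a small or null association would be an informative result for this population.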